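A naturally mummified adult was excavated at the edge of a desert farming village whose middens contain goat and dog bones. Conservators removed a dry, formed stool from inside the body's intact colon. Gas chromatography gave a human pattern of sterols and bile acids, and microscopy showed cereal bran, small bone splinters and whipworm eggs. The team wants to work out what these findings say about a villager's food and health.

Faecal lipids reflect both what an animal swallows and what its liver and gut bacteria make. They are therefore indirect evidence of the producer. A dog that shares human food or eats human faeces might leave a human-like profile, although that explanation is untested.

It follows that a loose coprolite from a village with dogs has two candidate producers, even when its lipids look human. Separating them takes independent evidence, which cells shed from the gut supply. One would shotgun sequence the interior, count authentically ancient dog reads (D) and human reads (H), and compare D/(D+H) with controls.

That reasoning starts from an unknown producer. This stool lay inside a human colon, so there is only one candidate and host sequencing is unnecessary.

Accept the attribution and interpret the contents as usual. Identify the bran and bone as remains of the last few meals, measure and count the eggs, and report them as evidence of probable whipworm infection. The conclusions describe this individual shortly before death.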